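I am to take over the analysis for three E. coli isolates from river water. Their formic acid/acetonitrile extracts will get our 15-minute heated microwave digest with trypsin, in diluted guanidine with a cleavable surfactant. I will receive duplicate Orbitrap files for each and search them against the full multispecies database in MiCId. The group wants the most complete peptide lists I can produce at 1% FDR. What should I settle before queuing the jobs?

The missed-cleavage limit matters most. My habit is two, but this preparation leaves many peptides carrying three to five intact sites, with or without surfactant. Five should give me two to three times as many identifications. The speed of the preparation might explain the incomplete cutting, but the cause is unsettled and I don't need it to choose the setting.

Could I run two first and see whether the digest looks bad? No, because that output would omit precisely the peptides I need to know about. They would never have been scored.

I'll set the maximum mass to 6,000 Da and make sure the length and charge filters aren't blocking large peptides. Then I'll take one file per isolate through limits of two, three, four and five, with the FDR and other parameters locked. If the jump is large, I'll tell the group that their digest needs a look.

I'll prepare the batch at five, and test higher limits before launching it if the counts are still climbing from four to five.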